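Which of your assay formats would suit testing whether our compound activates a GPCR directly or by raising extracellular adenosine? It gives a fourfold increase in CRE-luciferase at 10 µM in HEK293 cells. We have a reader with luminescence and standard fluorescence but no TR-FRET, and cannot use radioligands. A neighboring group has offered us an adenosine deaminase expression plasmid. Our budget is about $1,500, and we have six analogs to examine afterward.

Keep your CRE-luciferase assay and add purified adenosine deaminase, which is easier to control than the plasmid. Use 1 to 2 U/mL in serum-free medium, starting 30 minutes before a 0.1 to 30 µM compound series, and read after four to six hours.

Include adenosine, whose response should disappear, and NECA and forskolin, whose responses should survive. Losing your compound's signal implicates extracellular adenosine, unless the compound is itself a deaminase substrate.

If the signal survives, try 1 µM PSB-603, since HEK293 cells express A2B receptors. Blockade then suggests direct A2B activation. Otherwise, compare cells with and without your candidate receptor, and check constitutive luciferase for artifacts.

This should fit your budget, including all six analogs with and without enzyme. GloSensor cAMP is a good follow-up if money remains.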